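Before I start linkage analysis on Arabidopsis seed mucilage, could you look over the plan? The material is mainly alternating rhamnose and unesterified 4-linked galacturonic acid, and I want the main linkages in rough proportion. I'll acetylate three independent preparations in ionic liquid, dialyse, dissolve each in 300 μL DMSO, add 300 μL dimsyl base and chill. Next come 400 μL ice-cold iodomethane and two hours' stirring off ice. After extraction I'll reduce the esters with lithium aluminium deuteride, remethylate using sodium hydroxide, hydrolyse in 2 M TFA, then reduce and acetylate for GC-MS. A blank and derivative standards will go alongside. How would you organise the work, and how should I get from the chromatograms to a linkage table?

The step deserving most thought is dimsyl treatment, since base can cleave 4-linked galacturonic acid by β-elimination. That reaction depends strongly on an esterified carboxyl. Here the residues meet base as carboxylates, which resist it, and acetylation mainly modifies hydroxyls. Iodomethane does create methyl esters, but roughly 6 mmol arrives cold against perhaps 0.6 mmol of dimsyl, assuming a 2 M stock, and rapidly quenches it. Esters and strong base barely coexist, and reduction removes the esters before sodium hydroxide arrives. Losses large enough to spoil rough proportions are unlikely.

The acetyl groups and water left from dialysis also consume base, but a dried, milligram-scale sample contributes only micromoles. Dialysis membrane can shed glucan, which the blank will reveal and which cannot mimic the backbone sugars.

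The plan can therefore proceed as written. Run the preparations and blank together, freeze-drying after dialysis, completing methylation and extraction in one session, and drying thoroughly before deuteride reduction. Follow with remethylation, hydrolysis, borodeuteride reduction to mark C1, and acetylation, evaporating gently to retain volatile rhamnose derivatives.

Identify peaks by both retention time and spectrum. The 2-linked rhamnose gives 1,2,5-tri-O-acetyl-3,4-di-O-methylrhamnitol, with m/z 131 and 190, while 2,4-linked branch points give 190 and 203. Because remethylation caps the new C6 hydroxyl, 4-linked galacturonic acid gives 1,4,5-tri-O-acetyl-2,3,6-tri-O-methylgalactitol carrying two deuteriums at C6. It essentially coelutes with native 4-linked galactose, so divide that peak using m/z 235 versus 233. Integrate total-ion peaks, subtract the blank, apply molar response factors from the standards where available, and normalise each preparation to 100%. Tabulate linkage, derivative, retention time, diagnostic ions and mean percentage with its spread. The table should be dominated by 2-linked rhamnose and 4-linked galacturonic acid in roughly equal amounts.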